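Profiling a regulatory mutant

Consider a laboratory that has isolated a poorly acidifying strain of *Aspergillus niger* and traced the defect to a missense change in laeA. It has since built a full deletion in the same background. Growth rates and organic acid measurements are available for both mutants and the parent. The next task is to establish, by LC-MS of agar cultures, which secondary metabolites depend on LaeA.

The result depends heavily on the agar. Yeast extract sucrose (YES) is customary because it yields the most compounds, but it permits asperrubrol, atromentin and JBIR86 production without LaeA, for reasons still unknown. Czapek yeast autolysate (CYA) agar reveals their dependence with little sacrifice in coverage, making it the better single choice.

1. Inoculate replicate CYA plates with all three strains and keep them unlit at 25 °C for seven days.
2. Extract three plugs per plate in ethyl acetate, dichloromethane and methanol. Dry each extract and reconstitute it in methanol.
3. Compare peak areas with the parent's, including peaks unique to the mutants, such as aspernigrin A.
4. Base assignments on the deletion and verify them by complementation, since a missense protein may retain some activity.
5. Record pH, and repeat under pH control to test for indirect effects of poor acidification.

Every assignment applies only to the medium used. Support for these conditions is limited to one lineage and one harvest time. Parallel YES plates and a second harvest will show how well they transfer.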